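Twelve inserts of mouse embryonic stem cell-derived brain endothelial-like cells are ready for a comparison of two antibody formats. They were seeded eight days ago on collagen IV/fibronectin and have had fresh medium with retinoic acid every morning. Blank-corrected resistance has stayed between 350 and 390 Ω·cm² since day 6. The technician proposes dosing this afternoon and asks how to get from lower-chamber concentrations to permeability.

Antibody collected beneath a monolayer includes whatever leaked between the cells, so comparisons depend on sealed junctions. That is a problem in these mouse cultures during the first few days, while they are still tightening. These inserts are eight days old and steady above 300 Ω·cm², so the technician should dose as proposed.

Add each antibody above the cells at concentration C₀, including a non-transported antibody of similar size and cell-free inserts. Convert timed lower-chamber concentrations to cumulative amounts, Q, allowing for withdrawn samples.

As long as little antibody has crossed, the driving concentration stays near C₀. Accumulation is then proportional to C₀ and to the area A, and the constant of proportionality is Papp = (dQ/dt)/(A × C₀). The cell-free inserts yield Pblank in the same way.

Cells and filter are obstacles in series, so 1/Papp = 1/Pe + 1/Pblank. Subtracting the filter term gives the monolayer's permeability, Pe. Compare both formats with the control on that basis, and confirm any ranking in vivo.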